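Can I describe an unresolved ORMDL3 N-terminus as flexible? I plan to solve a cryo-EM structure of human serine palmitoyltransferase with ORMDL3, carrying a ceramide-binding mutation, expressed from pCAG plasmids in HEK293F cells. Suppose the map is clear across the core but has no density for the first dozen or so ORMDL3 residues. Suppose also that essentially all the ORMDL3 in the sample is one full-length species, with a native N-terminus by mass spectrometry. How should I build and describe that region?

Yes, call it flexible and leave those residues out of the model.

There is a case in which that reading would be wrong. With human ORMDL3 expressed from pCAG in HEK293F cells, a particular 14-nucleotide cloning remnant before the start codon yields mostly protein that appears shortened at the N-terminus. It still joins the enzyme, but the purified complex ignores ceramide, and the map lacks both the terminus and the lipid. Anyone in that position should reclone without the remnant, keeping the native second residue, before interpreting regulation.

Your sample is different because essentially all of its ORMDL3 is full length with a native terminus. The residues are physically present, so shortening by any route cannot explain their absence from the map. A ceramide-binding mutation can leave an intact terminus unresolved, and missing density alone is no reason to blame the plasmid.

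Start the model at the first residue the density supports, state which residues are unmodelled, and cite the mass spectrometry as evidence that they are present. Keep your construct and proceed with refinement.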